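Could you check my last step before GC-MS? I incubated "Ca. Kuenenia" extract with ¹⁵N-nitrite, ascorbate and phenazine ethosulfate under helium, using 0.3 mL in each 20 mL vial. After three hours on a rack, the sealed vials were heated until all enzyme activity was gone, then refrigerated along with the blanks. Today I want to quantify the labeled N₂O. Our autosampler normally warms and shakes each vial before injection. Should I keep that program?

A hurried injection from a cold vial could misstate the N₂O, because the gas would not be partitioned as it is in your warmed standards. Keep the usual program, including the shaking.

Agitation is a concern while anammox extract is still reducing nitrite. At that stage, limited evidence suggests that it lowers activity, so the vials are best left standing. Your enzymes have already been inactivated by heat. There is no enzymatic rate left to depress, and mixing simply helps the liquid and gas reach equilibrium.

Check the crimps, then run samples, blanks and N₂O standards with the same temperature, shaking time and liquid volume. Convert the labeled N₂O signal to moles in the headspace, and add the dissolved share using Henry's law at the equilibration temperature. Subtract enzyme-free blanks that went through the same heating, since heat can promote chemical reactions of nitrite. If you later draw up a nitrogen balance, count two nitrites for each N₂O and include NO and N₂ as well.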